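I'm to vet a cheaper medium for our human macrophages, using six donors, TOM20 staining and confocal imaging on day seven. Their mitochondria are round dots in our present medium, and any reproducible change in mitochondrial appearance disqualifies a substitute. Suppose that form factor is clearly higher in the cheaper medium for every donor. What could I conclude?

I'd be relying on a score of outlines, and different events can leave the same outline. That misleads whenever the score is used to say which event occurred. Dots start near the minimum of 1, so elongation raises their form factor, but so can budding during fission. Someone reading the rise as fusion could have it backwards.

Does my decision need that distinction? Longer mitochondria would disqualify the medium. So would budding ones, or fragments huddled together. Fission may well be behind the rise, but every explanation gives the same answer. I'll run the usual donor-paired comparison and, given that result, report that the mitochondria appear less circular and the substitute fails.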